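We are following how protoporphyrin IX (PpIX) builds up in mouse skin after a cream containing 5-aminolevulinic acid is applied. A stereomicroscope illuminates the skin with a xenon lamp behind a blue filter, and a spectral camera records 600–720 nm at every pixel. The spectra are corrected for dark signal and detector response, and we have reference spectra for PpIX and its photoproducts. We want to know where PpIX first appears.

Detected light sums porphyrin emission, autofluorescence and reflected lamp light that escaped the filter. Autofluorescence falls with wavelength, while leakage rises and can dominate. Approximating each as linear makes their combined slope a difference of two positive numbers, so either sign is possible. Therefore fit

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

where Pₖ are photoproducts, constraining only a and cₖ to be nonnegative. Forbidding positive b₁ would push leakage into amplitudes and residuals. With design matrix A and residual variance s², the covariance is s²(AᵀA)⁻¹. Report PpIX wherever a exceeds its own 99.99% confidence half-width.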